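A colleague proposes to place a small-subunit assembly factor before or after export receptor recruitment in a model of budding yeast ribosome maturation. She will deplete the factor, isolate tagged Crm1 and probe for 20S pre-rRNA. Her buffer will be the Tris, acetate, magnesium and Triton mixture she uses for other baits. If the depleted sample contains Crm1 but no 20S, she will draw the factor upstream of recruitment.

The pattern she would credit to depletion can occur in healthy cells. In this buffer, Crm1 can be isolated without detectable pre-ribosomes, however well her other baits perform. She must first show that undepleted cells yield Crm1 together with 20S and 27S, both above an untagged control.

Should she get the protein alone, her next move is to divide those extracts between her mixture and the following: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Yeast Crm1 needs no added Ran to pull down 35S, 27S and 20S under these conditions. She should compare lanes holding similar amounts of bait.

Could she get away with changing just the detergent? My guess is that a single swap would be a poor shortcut, as any of several ingredients might matter, so I would use the entire recipe. I recommend leaving the factor off the pathway diagram until the depletion is run in a buffer that passes the undepleted control.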